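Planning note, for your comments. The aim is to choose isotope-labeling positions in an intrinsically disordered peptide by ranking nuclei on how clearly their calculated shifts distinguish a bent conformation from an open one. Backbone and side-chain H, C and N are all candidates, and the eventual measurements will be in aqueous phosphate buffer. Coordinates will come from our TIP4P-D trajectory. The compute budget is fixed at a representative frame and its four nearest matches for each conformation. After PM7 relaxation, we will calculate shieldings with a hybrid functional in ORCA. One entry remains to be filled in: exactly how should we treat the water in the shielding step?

My first instinct is to keep a shell of explicit water inside a continuum, because hydrogen bonds strongly affect amide proton, nitrogen and carbonyl shieldings. A continuum alone misses much of that. But the goal here is to rank differences between conformations, so errors shared by the bent and open states should largely cancel, while errors that vary between frames will not.

There are only five frames per state. Their peptide geometries will be similar, but their water arrangements need not be. One water molecule moving into or out of a hydrogen bond can change an amide proton shift by around a ppm and a nitrogen shift by several, which rivals or exceeds the conformational differences sought. The experiment averages over those arrangements, whereas five frames reduce the scatter by little more than a factor of two. Explicit water could therefore promote nuclei through accidental solvent differences and bury useful ones in noise, although results on this are mixed across labs.

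Would PM7 relaxation rescue this? It would settle each cluster into its own local minimum without averaging the hydration. TIP4P-D gives a reasonable ensemble, but cannot make a single snapshot represent it, and the budget excludes more sampling. Phosphate worries me little, provided the protonation states match the buffer pH.

The price of a continuum is that it misses some real differences in hydration, especially where bending replaces a bond to water with an internal hydrogen bond. That bias at least falls on identifiable sites, so I am fairly confident it is the better trade.

I would fill in the entry as follows: remove all explicit waters and calculate shieldings with CPCM water, identically for all ten frames. When choosing labels, treat high rankings for exchangeable protons and hydrogen-bonding nitrogen or carbonyl sites as provisional, preferring aliphatic carbons when the separation is comparable.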